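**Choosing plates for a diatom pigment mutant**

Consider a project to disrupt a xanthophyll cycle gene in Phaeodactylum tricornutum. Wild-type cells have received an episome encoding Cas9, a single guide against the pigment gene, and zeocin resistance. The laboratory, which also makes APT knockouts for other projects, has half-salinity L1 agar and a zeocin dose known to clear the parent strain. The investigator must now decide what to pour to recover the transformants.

Ordinary zeocin plates are appropriate. A special recipe is needed when freshly edited APT knockouts are selected on 10 µM 2-fluoroadenine. In that setting, adding 5 µg/ml adenine substantially increases recovery without spoiling selection, even though the mutants lack the enzyme that salvages it.

Here, the only guide targets a pigment gene, and survival depends on antibiotic resistance. The desired cells retain APT and never encounter 2-fluoroadenine. There is therefore no basis for adding adenine, which at that concentration inhibits cells of the wild-type background.

Give the cells their normal nonselective recovery, then spread them at several densities on half-salinity L1 containing the established zeocin dose. Plate untransformed cells on the same medium to confirm killing, and use plain agar to confirm viability. Restreak colonies once they are large enough to pick, usually after two or three weeks. Finally, amplify and sequence the target, subcloning any mixed colonies until both alleles can be assigned. Zeocin resistance reports delivery of the marker and does not establish that editing occurred.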